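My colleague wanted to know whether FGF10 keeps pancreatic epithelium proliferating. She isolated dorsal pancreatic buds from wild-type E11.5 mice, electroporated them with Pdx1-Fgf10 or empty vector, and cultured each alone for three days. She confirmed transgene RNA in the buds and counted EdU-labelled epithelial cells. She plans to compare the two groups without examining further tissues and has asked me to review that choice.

These counts arise from buds that received the construct after removal from the embryo. When a whole embryo carries Pdx1-Fgf10, faint early promoter activity in lung can become lasting, apparently because FGF10 preserves the expressing progenitors, and every lobe then needs sampling. Here the donors were wild type and only isolated pancreas received DNA, so no lung ever carried the construct or met its product. Her tissue choice is sound. She should compare labelled fractions with the empty-vector group as planned, treating each bud as a replicate.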